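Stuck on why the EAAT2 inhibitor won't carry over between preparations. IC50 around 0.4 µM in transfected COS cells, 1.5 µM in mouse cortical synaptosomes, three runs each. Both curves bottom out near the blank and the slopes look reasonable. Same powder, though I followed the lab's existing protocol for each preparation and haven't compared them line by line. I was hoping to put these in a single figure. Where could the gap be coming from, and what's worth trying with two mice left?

My best bet is a protocol difference, though fourfold between these preparations is unremarkable. Compare the protocols before using either mouse.

- Check substrate relative to each preparation's Km, since a higher ratio weakens competitive inhibitors. Work well below Km in both.
- Synaptosomes can exhaust substrate or bind compound, so reduce protein and time until under 10% of label is taken up.
- Match preincubation, temperature and sodium, and check whether the clone is human.

Try the synaptosome conditions on COS cells first. If the IC50 rises to about 1.5 µM, you have your explanation. Then use one mouse for matched curves at two protein concentrations, with dihydrokainate to confirm the EAAT2 share, and keep the other for confirmation. If the gap persists, one figure is still fine with both sets of conditions stated.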